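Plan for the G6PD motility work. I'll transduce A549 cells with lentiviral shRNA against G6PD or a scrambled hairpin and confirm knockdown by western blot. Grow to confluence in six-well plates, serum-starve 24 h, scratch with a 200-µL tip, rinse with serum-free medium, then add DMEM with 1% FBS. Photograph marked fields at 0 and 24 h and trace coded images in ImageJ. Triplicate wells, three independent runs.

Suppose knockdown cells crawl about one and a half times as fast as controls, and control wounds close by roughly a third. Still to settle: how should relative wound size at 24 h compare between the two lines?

Relative wound size at 24 h should be smaller in the knockdown line, at roughly 0.50 of the starting area against 0.67 for the scrambled control.

For scratches of similar starting width, the area covered scales with how fast the edges advance. Controls cover about one third of the gap, so cells moving 1.5 times as fast cover about one half. The remaining knockdown wound is therefore about three quarters the size of the control wound. Neither closes completely, so the 24 h endpoint preserves the difference.

Cell division can also help fill a scratch, but serum starvation followed by 1% FBS keeps its contribution modest in both lines. If anything, losing G6PD would slow growth and narrow the gap slightly, so division is unlikely to hide a speed advantage this large.

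I'll divide each field's 24 h area by its own 0 h area, average the triplicate wells within each run, and compare the lines across the three runs, expecting a difference of roughly 17 percentage points.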